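To rebuild a plasmid carrying a bacterial defence system against phages, one assembles the DNA and recovers it in *E. coli*. An ordinary cloning strain may return only broken copies, possibly because the working system harms it. Going directly into a tolerant host can avoid this. More generally, a preparatory growth step can decide which genotype reaches the experiment.

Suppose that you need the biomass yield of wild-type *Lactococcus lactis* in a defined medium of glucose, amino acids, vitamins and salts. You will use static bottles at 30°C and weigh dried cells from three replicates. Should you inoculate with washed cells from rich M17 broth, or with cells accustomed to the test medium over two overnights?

The second route adds many divisions in a taxing environment, which favours any variant that finds it easier. The defined medium resembles the unsuitable host, and the yield could end up describing a mutant. Unlike that host, though, the medium cannot be avoided altogether, so exposure must be shortened and its effects checked.

In the related *Streptococcus agalactiae*, one to three defined-medium overnights can enrich mutants of the fatty acid synthesis repressor FabT, so preculture belongs in rich Todd Hewitt broth. Treat this as grounds for suspicion in *Lactococcus*.

1. Grow three colonies separately in M17 with glucose, and save reference pellets.
2. Wash twice and enter defined medium only when the measurement begins.
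3. Sequence *fabT* from the pellets and whole harvested populations. Sanger traces can miss variants below about 15–20%.
4. Before adopting defined-medium preculture, sequence triplicate populations after one and three passages in both media, and confirm that they remain wild type.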